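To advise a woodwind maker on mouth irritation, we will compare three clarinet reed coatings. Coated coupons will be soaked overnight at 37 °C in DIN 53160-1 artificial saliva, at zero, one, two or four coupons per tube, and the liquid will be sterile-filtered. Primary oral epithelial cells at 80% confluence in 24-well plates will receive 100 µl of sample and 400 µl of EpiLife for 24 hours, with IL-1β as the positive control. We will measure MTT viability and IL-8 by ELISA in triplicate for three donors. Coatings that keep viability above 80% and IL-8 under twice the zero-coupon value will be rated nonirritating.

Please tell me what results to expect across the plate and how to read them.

You would ordinarily expect high viability and low IL-8 at zero coupons, a clear IL-8 rise with IL-1β, and a graded response to an irritating coating. IL-8 may fall again at four coupons if cells are dying, so a low value only reassures where MTT holds up.

The saliva itself also reaches the cells, however. The DIN recipe contains about 1 mM calcium, while standard EpiLife has 0.06 mM to keep keratinocytes undifferentiated. Your mixture comes to roughly 0.25 mM, enough to start differentiation in a nearly confluent culture. Every saliva-treated well, including the zero-coupon wells, may form tighter sheets, grow more slowly and change its IL-8 output. I am fairly confident about the calcium jump, but less sure how much it will alter responses within 24 hours. Normalizing to zero coupons would hide the baseline shift without correcting any loss of sensitivity, so a mild irritant could pass. A strong IL-1β response would not exclude that, since it only shows that cytokine signaling works.

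The saliva's low osmolarity and pH of 6.8 matter much less after fivefold dilution in buffered medium. Filtration could remove some hydrophobic leachate and will remove flakes, but that mainly limits the claim to soluble, filterable material. Donors will probably differ severalfold in IL-8, which comparison within each donor handles.

I would make the saliva with calcium reduced to 0.06 mM for all tubes, recording the departure from DIN, and add medium-only wells for each donor to confirm that the zero-coupon liquid leaves morphology, MTT and IL-8 essentially unchanged. If it does, and IL-1β responds, apply your thresholds and rank the coatings by the lowest coupon number that breaches either. A coating that passes at four coupons in all three donors can be described to the maker as nonirritating under these extraction conditions.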